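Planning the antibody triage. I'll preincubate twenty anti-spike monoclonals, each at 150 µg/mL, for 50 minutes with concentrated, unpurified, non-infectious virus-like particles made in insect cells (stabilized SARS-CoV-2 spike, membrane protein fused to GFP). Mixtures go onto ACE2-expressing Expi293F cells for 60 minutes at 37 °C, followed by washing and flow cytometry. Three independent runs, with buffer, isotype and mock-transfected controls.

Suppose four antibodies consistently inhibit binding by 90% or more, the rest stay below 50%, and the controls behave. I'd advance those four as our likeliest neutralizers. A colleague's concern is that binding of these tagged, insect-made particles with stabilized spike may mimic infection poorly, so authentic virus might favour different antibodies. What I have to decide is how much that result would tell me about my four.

At 150 µg/mL, IgG is about 1 µM, far above the dissociation constant of a useful antibody. The screen therefore mainly asks whether an antibody, once bound, keeps spike off ACE2. Authentic virus needs that same contact to enter cells.

For the particles to mislead me about my four, those antibodies would have to block through a feature that real spike lacks. The GFP sits on the membrane protein, away from the receptor-binding site. Stabilization holds spike in its prefusion form while preserving the receptor-binding domain. Insect glycans are smaller and can expose some epitopes more, but the ACE2 contact surface is largely free of glycan. ACE2-dependent binding in my controls would confirm that this surface is functional, and the isotype would exclude a general effect of so much IgG. None of these differences is likely to create a reproducible gap between 90% and under 50%.

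Where the assays could disagree is mostly among the other sixteen. An antibody that neutralizes without blocking attachment, such as one that prevents fusion, could score poorly here. That would take nothing away from the four that do block.

So the result would be good evidence that my four neutralize virus carrying the matching spike, although one high concentration won't rank their potency. I'll advance all four as our likeliest neutralizers and get their order from dilution series in the neutralization assay.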